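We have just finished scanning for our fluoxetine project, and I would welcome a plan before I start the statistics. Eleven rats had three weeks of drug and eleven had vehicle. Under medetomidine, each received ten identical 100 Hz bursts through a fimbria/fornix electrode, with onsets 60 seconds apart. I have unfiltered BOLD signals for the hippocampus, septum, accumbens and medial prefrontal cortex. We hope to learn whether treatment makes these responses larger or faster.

The most important job is to sort your sessions by their first hippocampal response. Despite identical stimulation, expect about half to stay elevated long after the burst, probably because of afterdischarges. Those rats go on to have larger late hippocampal responses and sometimes weaker prefrontal ones, so neither deleting the first burst nor correcting baselines makes them equivalent to the others. With eleven per arm, chance imbalance typically moves the group difference by about a fifth of the gap between states, in either direction. Your vehicle rats will give you a rough estimate of that gap.

1. Have a colleague code the files. Divide each hippocampal trace by its starting baseline, and avoid filters that flatten long elevations.

2. Plot how long the first response takes to recover, and place a cutoff between the two clusters. Flag borderline cases. If all the rats behave alike, leave them together.

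3. Give all four regions the session's hippocampal label, even where their own responses look brief.

4. Compute 100 × (signal / baseline − 1) for each burst, taking baseline from the 12 seconds before it. Average bursts five to ten, and extract one amplitude and one time to peak per rat and region. Examine burst one on its own.

5. Unblind and tabulate states by treatment. A shift in their frequency would be a result in itself and could bias within-state comparisons. Your sample cannot rule that out, so present the analysis of all 22 rats too.

6. Fit amplitude ~ treatment × state, and do the same for timing. Expect only five or six rats per cell. If only the prolonged class is large enough, test fluoxetine there and restrict your claim to it.

7. Verify that splitting reduces the between-rat spread after the first burst, and that your conclusion survives removing borderline cases.

This approach rests on small groups and an indirect marker, so confirm the afterdischarges with hippocampal recordings if possible.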